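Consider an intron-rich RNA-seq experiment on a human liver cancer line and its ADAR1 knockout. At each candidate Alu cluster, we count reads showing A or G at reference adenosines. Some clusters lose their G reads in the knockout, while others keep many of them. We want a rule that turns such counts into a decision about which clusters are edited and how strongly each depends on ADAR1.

Let E = G/(A+G). A G arises from editing or from background B, which includes variants, misalignment and sequencing errors. Assuming that B is similar across genotypes, we can write:

E(wild type) = B + R + D

E(single) = B + R

Here D is editing that requires ADAR1, and R is what ADAR2 sustains alone. Treating the single knockout as background assumes that R is zero. Yet ADAR2 edits intronic repeats throughout the nucleus, and R can approach half of R + D.

These two equations cannot separate B from R. Deleting both enzymes supplies the third, E(double) = B.

The enzymatic fraction of the signal is therefore 1 − E(double)/E(wild type). Given adequate coverage, accept values of at least 0.85, reject values near zero, and leave the rest ambiguous.

The ADAR1-dependent share follows as D/(R + D) = [E(wild type) − E(single)]/[E(wild type) − E(double)]. Its complement need not equal ADAR2's share when both enzymes are present.

Evidence on the size of R is mixed, so measure E(single) − E(double) yourself, separately for introns and untranslated regions.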